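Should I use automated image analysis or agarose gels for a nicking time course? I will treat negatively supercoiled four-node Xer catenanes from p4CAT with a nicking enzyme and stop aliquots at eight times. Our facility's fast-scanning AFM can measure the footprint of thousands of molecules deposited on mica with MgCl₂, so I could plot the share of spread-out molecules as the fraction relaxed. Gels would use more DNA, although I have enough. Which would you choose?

That plot could run backwards, suggesting that relaxed molecules disappear as nicking proceeds. With Mg²⁺ deposition, these catenanes can be more spread out while negatively supercoiled and more clustered after nicking. Scanning faster or measuring more molecules cannot correct this, because the shapes are already on the mica.

A gel with standards distinguishes the forms without adsorbing them, so you can follow the loss of the supercoiled band directly.

If you also want an imaging readout, establish the endpoints first. Fully nick half of your starting material and mock-treat the other half, then purify them alike and check both by gel. Using one deposition protocol, score roughly 100 molecules per endpoint over three depositions with their identities hidden. Make sure the software keeps untraceable clumps, since discarding them distorts the comparison.

Should the supercoiled endpoint prove at least as open as the nicked one, you could try depositing for 30 minutes in 20 mM HEPES pH 7.4, 3 mM NiCl₂. That preserves more writhe, though it may not separate the states. For this time course, choose gels.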